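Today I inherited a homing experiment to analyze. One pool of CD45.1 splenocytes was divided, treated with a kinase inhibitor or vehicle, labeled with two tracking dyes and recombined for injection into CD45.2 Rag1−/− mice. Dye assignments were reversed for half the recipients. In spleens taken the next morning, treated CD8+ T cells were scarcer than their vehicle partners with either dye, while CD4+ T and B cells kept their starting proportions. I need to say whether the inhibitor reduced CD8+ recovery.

Could donor background explain this? It could if CD45.1 cells were competing against CD45.2 cells, since wild-type CD45.1 CD8+ cells can pull severalfold ahead in such hosts without other lineages shifting. But both my populations came from one suspension, so they share every strain difference from the host. The dyes were also reversed. I will do the usual calculation, taking log2 of each mouse's treated/vehicle ratio divided by that lineage's input ratio. If the confidence interval for the CD8+ mean lies below zero, I will attribute the lower splenic recovery to treatment.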